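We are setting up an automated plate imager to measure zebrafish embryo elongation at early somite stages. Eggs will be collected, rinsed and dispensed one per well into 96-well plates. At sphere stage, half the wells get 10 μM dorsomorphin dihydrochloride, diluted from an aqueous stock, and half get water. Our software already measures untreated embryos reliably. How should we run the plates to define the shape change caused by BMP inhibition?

Loading rinsed eggs straight into wells is the usual routine, but it leaves their chorions on, and that reportedly weakens this treatment greatly. Your imager could record nearly normal shapes and understate the effect of inhibiting BMP.

Dechorionate the whole batch before plating. At about 3 hours post fertilization, swirl the eggs gently in 0.5 mg/mL pronase until the first chorions collapse, then wash three times in E3. Load undamaged embryos with a wide, fire-polished glass pipette, keeping them submerged. Use wells coated with 1% agarose and pre-equilibrated with their test solution, because agarose can appreciably dilute such small volumes. Time loading so that exposure to 10 μM drug or water begins at sphere stage. Incubate at 28°C in darkness and compare length-to-width ratios at matched stages, expecting moderate dorsalization.

The chorion effect rests on one laboratory's unquantified observation. If intact eggs would simplify automation, first plate one clutch with and without chorions, each with drug or water, and compare how often and how strongly they elongate.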